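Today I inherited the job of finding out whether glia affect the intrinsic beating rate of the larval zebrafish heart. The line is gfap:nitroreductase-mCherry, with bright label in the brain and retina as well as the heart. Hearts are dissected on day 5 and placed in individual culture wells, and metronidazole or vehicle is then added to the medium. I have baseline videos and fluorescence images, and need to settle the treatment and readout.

My first thought is about which labeled cells will meet the drug. In an intact larva, soaking would expose central glia too, and I couldn't assign a rate change to the heart's own cells. That is when I would inject into the caudal vein to favor cardiac ablation.

But these hearts are removed before any drug is added. There is no brain or retina in the wells, so damage there cannot influence the result. Adding metronidazole to the medium is the right approach, and I'll keep it.

I'll randomize the wells, hold temperature steady and record both groups at the same times, since explants can drift in culture. I also want nontransgenic hearts with and without drug, in case metronidazole alters beating directly.

For depletion, I'll subtract background from mCherry and take 1 − treated mean / vehicle mean, then check that labeled cells have actually disappeared. For function, I'll compare each group's change from baseline rate, counting each heart once. My conclusion will apply to isolated hearts, which is what I was asked about.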